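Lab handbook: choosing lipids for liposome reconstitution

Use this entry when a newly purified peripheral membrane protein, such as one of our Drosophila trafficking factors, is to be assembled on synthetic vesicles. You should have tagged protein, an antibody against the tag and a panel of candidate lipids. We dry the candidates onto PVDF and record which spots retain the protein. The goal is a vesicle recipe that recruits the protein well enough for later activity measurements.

A rushed screen that blocks the membrane before adding protein can miss the very lipid the vesicles need. That lipid is then left out of the recipe, and the protein is wrongly judged inactive. We therefore let blocking and binding proceed together.

1. Apply 0.5–1 µL of each candidate in a volatile solvent, using tenfold dilutions from 10 to 0.01 mg/mL, because the useful range is not yet known. Allow 30–60 minutes for drying.
2. Add a solvent-only spot and a nonbinding lipid, and prepare strips for an unrelated protein with the same tag and for an established binding pair. These reveal nonspecific sticking and failed reagents.
3. Dissolve skimmed milk to 5% in PBST, which is PBS plus 0.1% Tween 20. Always make it fresh, as stale buffer can cause failure. Mix in the test protein at 1–5 µg/mL.
4. **Transfer the dry membrane directly into this mixture without blocking it beforehand.** Rock for 1.5 hours at room temperature or overnight at 4°C. Milk proteins given a head start are thought to shield the head groups. Arriving together lets your protein compete, while the large excess of milk keeps background down.
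5. Remove unbound protein with four PBST washes of 10 minutes each.
6. Incubate for an hour at room temperature in primary antibody, then for an hour in HRP-conjugated secondary, both in blocking buffer. Repeat step 5 after each. Record chemiluminescence below saturation so that spots remain comparable.
7. Strengthen faint spots by raising lipid concentration, since more protein risks false signals.
8. Confirm hits by liposome sedimentation before fixing the recipe, because spotted lipids can give false positives.

Support for this order is narrow and mostly qualitative. For a new protein, and especially with nitrocellulose, Tris buffers or commercial strips, try both orders with equal protein incubations and image them together.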